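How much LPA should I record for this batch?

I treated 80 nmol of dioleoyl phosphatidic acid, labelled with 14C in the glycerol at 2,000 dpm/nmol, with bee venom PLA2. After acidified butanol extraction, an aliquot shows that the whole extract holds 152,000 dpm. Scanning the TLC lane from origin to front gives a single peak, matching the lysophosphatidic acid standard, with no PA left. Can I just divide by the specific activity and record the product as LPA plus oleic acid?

Yes. Dividing 152,000 dpm by 2,000 dpm/nmol gives 76 nmol of LPA, a recovered yield of 95%. Each LPA molecule keeps the glycerol of its parent PA, so the molar specific activity carries over unchanged.

A single spot can mislead when the tracer is 32P. Commercial bee venom PLA2 can carry what appears to be phosphatase activity, which turns some LPA into monoglyceride. A phosphate label then washes into the aqueous phase, leaving a lipid in the extract that the scanner cannot see.

Your label is in the glycerol, however. Any monoglyceride or diglyceride would still be radioactive, would extract into the butanol, and would run near the front in a phospholipid solvent. You scanned all the way to the front and found only LPA, so your plate already shows that neither formed in a detectable amount. You have no need for a phosphate release measurement or a second plate.

Record 76 nmol of LPA, less whatever you used for counting and TLC, with the released oleic acid also present.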